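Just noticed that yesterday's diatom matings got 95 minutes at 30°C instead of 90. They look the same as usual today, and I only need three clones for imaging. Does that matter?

No, five extra minutes at 30°C won't matter. The 90 minutes is a convenient standard with some leeway, and any effect will be lost in the normal variation between matings.

Carry on with your usual recovery, typically two days in the light at 18 to 20°C, then plate on selection and expect colonies in about 10 to 14 days. There is no reason to repeat anything.

When they come up, pick eight to twelve to get your three, since fluorescence varies between clones. Keep them on selection, and take a wild-type sample to the microscope so you can tell your signal from plastid autofluorescence.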